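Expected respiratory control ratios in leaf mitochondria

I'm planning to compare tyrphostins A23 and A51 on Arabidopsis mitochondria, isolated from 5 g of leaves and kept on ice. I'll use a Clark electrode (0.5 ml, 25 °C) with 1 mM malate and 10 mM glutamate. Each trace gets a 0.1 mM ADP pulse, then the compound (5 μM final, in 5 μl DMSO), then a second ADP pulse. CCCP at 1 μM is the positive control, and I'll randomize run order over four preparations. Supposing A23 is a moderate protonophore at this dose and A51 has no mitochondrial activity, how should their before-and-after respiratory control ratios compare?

A23 should clearly lower the respiratory control ratio, while A51 should leave it about where it started. As a rough illustration, if your preparations begin near 3, expect about 1.5 to 2 after A23, close to 3 after A51, and close to 1 after CCCP.

The ratio is the ADP-stimulated rate (state 3) divided by the rate after the ADP is used up (state 4). State 4 is slow because the proton gradient holds back electron transport. A protonophore lets protons return to the matrix, so oxygen uptake should speed up soon after you add A23. State 3 is already near the capacity for substrate oxidation and changes much less, so the ratio falls mainly through its denominator. With moderate uncoupling, the second ADP pulse should still stimulate respiration, but it will consume more oxygen, lowering ADP/O. With full uncoupling by CCCP, ADP should add little or nothing.

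Your addition brings DMSO to about 1%, which raises the question of solvent-induced leak. Isolated mitochondria generally tolerate that level over a trace lasting minutes, and appreciable damage usually takes several percent or more. The A51 traces also receive the same amount, so DMSO cannot account for a difference between the two compounds.

The two pulses fit comfortably in the chamber. Each supplies 50 nmol of ADP and needs roughly 10 nmol of O₂, out of about 125 nmol initially dissolved, leaving room for the state 4 intervals. Each trace provides its own baseline, and randomizing the order spreads any ageing on ice across treatments.

Divide the second ratio by the first for each trace and compare treatments with the four preparations as your replicates. That quotient should be near 1 for A51 and roughly 0.5 to 0.7 for A23.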